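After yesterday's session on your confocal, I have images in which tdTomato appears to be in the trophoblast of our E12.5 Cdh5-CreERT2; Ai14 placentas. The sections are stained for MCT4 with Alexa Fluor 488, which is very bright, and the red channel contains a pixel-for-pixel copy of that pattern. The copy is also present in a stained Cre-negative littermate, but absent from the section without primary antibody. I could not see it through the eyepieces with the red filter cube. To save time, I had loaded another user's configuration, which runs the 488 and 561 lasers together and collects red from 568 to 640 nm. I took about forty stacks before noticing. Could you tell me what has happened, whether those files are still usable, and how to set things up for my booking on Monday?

This is Alexa Fluor 488 bleed-through. With both lasers on, its emission tail enters your 568 to 640 nm window. The Cre-negative littermate rules out tdTomato, the no-primary section ties the signal to the stain, and the red cube showed nothing because it barely excites the dye.

The green channel is usable, but don't use the uncorrected red for intensity, colocalization or Cre specificity. If nothing is saturated, you can measure the background-subtracted red-to-green ratio in the stained Cre-negative section at identical settings, then subtract that fraction of green from red. That will do for vessel morphology, but reimage for figures.

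Keep the slides cold and dark, and on Monday:

1. Set up two sequential tracks, switching by line or frame, with only one laser on in each.
2. Collect about 500 to 540 nm with the 488 laser and 580 to 630 nm with the 561.
3. Lower the 488 power until nothing saturates, and set the red gain on a Cre-positive section.
4. Image the stained Cre-negative section at those settings. The MCT4 pattern should be absent from red, although blood cells may autofluoresce. If it persists, check that the 488 laser is really off in that track.
5. Save the configuration under your own name.

In Cre-positive sections, some real red may remain on the maternal side of the MCT4 band, because this driver can label sinusoidal giant cells and the MCT1-positive syncytium, depending on pulse timing. Check that with MCT1, and identify fetal vessels with Endomucin rather than red alone.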